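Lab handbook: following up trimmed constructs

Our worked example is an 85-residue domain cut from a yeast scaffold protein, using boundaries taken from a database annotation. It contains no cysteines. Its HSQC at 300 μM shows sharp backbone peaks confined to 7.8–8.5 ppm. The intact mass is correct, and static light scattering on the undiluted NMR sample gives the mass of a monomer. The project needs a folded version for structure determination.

Most people would first extend the construct, and that is the right move here.

1. Read the particle size before ordering primers. Aggregation can erase a folded domain's core peaks and mimic disorder, in which case you would first repeat the spectrum near 20 μM with up to 10 mM CHAPS. This sample is monomeric at the concentration and in the buffer used for NMR, so skip that detour and treat it as unfolded.
2. Align the sequence with homologs and inspect a predicted structure. Database boundaries sometimes cut through a terminal strand or helix that the fold needs.
3. Check whether the family binds a metal or another cofactor, because a longer chain will not make up for its absence. Disulfide scrambling needs no attention in a protein without cysteines.
4. Clone versions extended at either end and at both ends, so that you can tell which boundary matters.
5. Record an HSQC of each. Carry forward one with well-dispersed peaks numbering close to residues minus prolines minus one, since structure determination needs nearly complete signals.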